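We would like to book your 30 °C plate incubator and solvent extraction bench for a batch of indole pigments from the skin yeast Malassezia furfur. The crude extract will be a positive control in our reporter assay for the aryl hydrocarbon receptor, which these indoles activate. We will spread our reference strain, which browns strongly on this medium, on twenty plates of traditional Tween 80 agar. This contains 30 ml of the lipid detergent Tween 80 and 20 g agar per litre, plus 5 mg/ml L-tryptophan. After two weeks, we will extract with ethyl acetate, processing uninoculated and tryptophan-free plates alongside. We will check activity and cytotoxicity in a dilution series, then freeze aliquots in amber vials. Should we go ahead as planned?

Tween 80 feeds this lipid-dependent yeast, but some will also follow the pigments into ethyl acetate. Could it spoil the reporter assay? Assuming 25 ml per plate, twenty plates contain 15 ml of detergent, so the extract may well be oily. At worst, all of it carries over. Bringing 3 percent down to a generally tolerated 0.001 percent then means a 3,000-fold dilution relative to the agar.

Would any activity survive that dilution? Tryptophan at 5 mg/ml is about 24 millimolar. If only a thousandth became active indoles, each using two tryptophans, that would give about 12 micromolar, or 4 nanomolar after dilution. The strongest Malassezia ligands act at nanomolar levels or below. That yield is only illustrative, but with a strongly browning strain I expect a usable window. Micelles that could trap the indoles largely disappear at such dilutions, and the activity and cytotoxicity series will show where the window lies.

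Could tryptophan generate agonists without the yeast? Light and oxidation do turn it into receptor ligands, and two weeks is long enough for some to form. The uninoculated plates will reveal that contribution, along with any detergent effect, while the tryptophan-free plates help account for other material from the medium or yeast. Besides, a positive control needs to activate the receptor reliably, and it can do that without every active molecule being identified.

Will the mixture stay consistent? Some of these indoles are sensitive to light and air, and their proportions can vary between cultures. A single batch, frozen in amber aliquots, limits both problems and avoids repeated thawing. Ethyl acetate is volatile, so little should remain to affect the cells after routine evaporation and dilution.

The checks already included cover the concerns I can identify, and I am reasonably confident that this will yield a serviceable positive control. Book the incubator and extraction bench and go ahead as planned.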